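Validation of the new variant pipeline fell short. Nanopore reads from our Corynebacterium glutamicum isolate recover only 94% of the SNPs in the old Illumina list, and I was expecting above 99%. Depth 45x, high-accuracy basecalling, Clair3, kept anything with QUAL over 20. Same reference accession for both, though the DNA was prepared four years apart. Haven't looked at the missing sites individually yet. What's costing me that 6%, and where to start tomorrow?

My first suspect is the QUAL 20 cutoff, which can discard plenty of true Clair3 calls with high-accuracy basecalling. Tomorrow, normalise both lists with bcftools norm, splitting multi-base substitutions, and intersect the Illumina SNPs with your unfiltered calls. Then view about twenty missing sites in IGV, ideally beside the Illumina reads.

1. If they were called with low QUAL, try cutoffs from 2 to 15, checking false positives as well as recall.
2. If the reads show the SNP but there is no call, check that the Clair3 model matches your basecaller, and use --haploid_precise or --haploid_sensitive with --include_all_ctgs. Strand-specific errors suggest methylation, which super-accuracy rebasecalling often helps.
3. If the misses cluster in insertion sequences or rRNA operons, the Illumina calls may be mapping errors. Score repeats separately in both sets. Clair3 can also miss real SNPs in long, variant-dense repeats when reads map to the wrong copy, so if the nanopore bases are mixed, check reads reaching unique flanking sequence before dismissing the site.
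4. If both platforms give clean but conflicting answers in unique sequence, the cultures probably differ, which is plausible if the strain was passaged during those four years. Sanger sequence a few sites from the current DNA.

Should the gap remain, run Illumina on the same DNA you used for nanopore and make that your truth set. Above 99% is realistic outside repeats with R10.4.1 data.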